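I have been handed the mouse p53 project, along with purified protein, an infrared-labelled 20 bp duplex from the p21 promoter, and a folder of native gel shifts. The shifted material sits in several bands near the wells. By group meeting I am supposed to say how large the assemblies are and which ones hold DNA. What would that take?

Native mobility won't give me sizes. SDS-PAGE will, approximately, and a short duplex can stay with fixed p53 even though glutaraldehyde reacts poorly with duplex DNA. So I'll fix the binding reaction with 0.025% glutaraldehyde for 20 minutes, add SDS buffer without heating, and run the gel at 4°C. I'll scan the dye, stain the protein and overlay the images. Dye at the tetramer, near 260 kDa, and at higher bands will identify the carriers. The fraction retained is unknown, so I won't calculate affinities.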